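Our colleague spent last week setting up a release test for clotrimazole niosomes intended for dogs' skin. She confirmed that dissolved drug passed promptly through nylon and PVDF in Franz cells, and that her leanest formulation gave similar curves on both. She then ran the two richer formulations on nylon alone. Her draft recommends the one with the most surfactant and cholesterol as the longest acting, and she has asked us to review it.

Repeat the test with all three formulations on both membranes before recommending any. Her checks covered the samples least likely to show trouble. A rich vesicle dispersion may associate with a membrane that passes free drug and lean dispersions normally, so her slowest product could be the fastest on another material.

She should match pore sizes, presoak the discs in receptor medium and run about six cells per combination for eight hours, including drug solution at the same strength in the same solvent. After correcting for sampling, she should plot cumulative release per area against the square root of time. The straight section gives the rate as its slope and the lag as its squared horizontal intercept. Every used disc should be chopped, sonicated for 15 minutes in ethanol and assayed.

The revised draft needs between-membrane rate ratios with confidence intervals. If these depend on composition, the membrane matters. A material that is slower, lags longer and keeps more clotrimazole should go. She should also look for lipid in the receptor before trusting faster results, and remove "longest acting", since release rankings need not hold on skin.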